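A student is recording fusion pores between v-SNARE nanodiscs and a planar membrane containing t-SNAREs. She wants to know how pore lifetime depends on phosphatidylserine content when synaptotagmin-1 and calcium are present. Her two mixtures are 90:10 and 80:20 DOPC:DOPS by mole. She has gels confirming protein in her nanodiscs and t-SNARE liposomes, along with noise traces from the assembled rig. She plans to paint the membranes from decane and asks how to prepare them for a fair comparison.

Work backward from the signal. Current flows while a pore is open, and the pore's lifetime depends on the surrounding lipids. In a painted membrane, those lipids come from a decane film that thins until its two monolayers meet. The membrane can therefore be expected to reflect the recipe only if every lipid dissolves in the decane.

That condition fails for saturated phosphatidylserine, DPPS, which is instead dried over the aperture from water, with decane added last. Her phosphatidylserine, however, is unsaturated DOPS. Both it and DOPC dissolve in decane, so she should paint as planned.

The amounts follow from mass = total concentration × volume × mole fraction × molecular weight. Taking 786 g/mol for DOPC and 810 g/mol for sodium DOPS, 1 mL at 30 mM requires 21.2 mg DOPC and 2.4 mg DOPS for 90:10. The 80:20 mixture requires 18.9 mg and 4.9 mg.

1. Combine the lipids in chloroform, evaporate it under nitrogen, and remove the remainder under vacuum.
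2. Dissolve each film in 1 mL of decane and check that the solution is clear.
3. Coat the aperture with a little solution, let it dry, and mount the cup.
4. Fill both chambers with 25 mM HEPES, pH 7.4, including 10 mM KCl in trans and 100 mM KCl in cis.
5. Paint lipid solution across the aperture. Capacitance varies inversely with thickness, so wait for it to rise to a plateau.
6. Add t-SNARE liposomes to cis, allow them to fuse, and wash out the excess.
7. Once the baseline is quiet, add nanodiscs and record before and after adding calcium.

She can then compare open times across several independent membranes of each composition, keeping protein amounts and free calcium the same.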